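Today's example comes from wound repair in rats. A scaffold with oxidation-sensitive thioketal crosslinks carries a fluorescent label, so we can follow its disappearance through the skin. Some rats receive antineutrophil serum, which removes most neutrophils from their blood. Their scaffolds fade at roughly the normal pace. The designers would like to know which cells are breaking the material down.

Many of you will answer that macrophages took over. But that assumes fewer neutrophils must mean slower breakdown. If a small, constantly replenished population makes enough oxidant, you could remove nine in ten and see little change. So far, their role is unresolved.

Count neutrophils in the scaffolds early and near the control half-life, and divide treated counts by control counts. Regard any remainder as possibly sufficient.

Now comes the experiment that matters most: take away the function. Compare animals lacking the phagocyte oxidative burst with controls of the same sex and background, measuring time to half the baseline fluorescence. Next, irradiate normal animals, transplant stem cells, and sample scaffolds during any plateau and as fading begins. Include a hydrolytically degrading gel, which should be unaffected by irradiation.

Persistence without the burst, together with breakdown that restarts as neutrophils arrive, supports a key role for functional neutrophils. It cannot exclude macrophages, since both interventions reach them too. This reasoning rests on limited evidence from hyaluronic acid in mice, so run these checks before assuming it holds in rats.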